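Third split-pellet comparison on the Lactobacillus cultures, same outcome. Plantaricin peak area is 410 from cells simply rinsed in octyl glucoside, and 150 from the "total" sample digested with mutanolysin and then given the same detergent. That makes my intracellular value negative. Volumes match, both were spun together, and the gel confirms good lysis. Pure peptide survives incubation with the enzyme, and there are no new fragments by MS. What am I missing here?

Your "total" is probably losing plantaricin to the pellet. Plantaricins are generally cationic and membrane-binding, and lysis exposes lipid, wall fragments and DNA that capture them, while the extra membrane takes up detergent. The two recoveries therefore differ, making the subtraction invalid.

On the next split:

1. Re-extract both pellets with 70% isopropanol containing 0.1% TFA, and dilute before injection. Substantially more peptide in the digested pellet confirms the explanation.
2. Spike parallel lysates before and after the spin. Poor recovery only before the spin means loss to debris. Poor recovery in both suggests ion suppression or loss during cleanup. If a fivefold dilution raises the corrected result, it is suppression, so dilute or add solid-phase extraction.
3. Include a mock digest without enzyme, since the incubation alone could promote adsorption. Many bacteriocins bind cells best near pH 6, close to that of usual mutanolysin buffers.

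For a better total, extract the whole digest with acidic isopropanol before spinning, ideally with labeled standard already added. If you need to stay aqueous, try 2% octyl glucoside (micelles form at about 0.7%) with 0.5 to 1 M NaCl.

To estimate the intracellular pool, strip the surface first, then lyse and extract those same cells. Expect little mature peptide, as the leader is usually removed during export.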